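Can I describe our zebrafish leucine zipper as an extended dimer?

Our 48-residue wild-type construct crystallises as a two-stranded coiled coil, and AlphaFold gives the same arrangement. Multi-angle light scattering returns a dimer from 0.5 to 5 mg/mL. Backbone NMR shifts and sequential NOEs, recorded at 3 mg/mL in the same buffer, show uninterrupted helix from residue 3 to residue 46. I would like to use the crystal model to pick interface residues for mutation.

Best answer: The usual approach is to accept a crystal dimer when prediction and mass agree, and its weakness is that none of these shows the chain's path in solution. That matters when each chain could reverse direction and pair up as a short four-helix bundle. The mass would be unchanged, and both structures could reflect the same wrong packing. In that situation, you would measure length and cross-sectional radius by size-exclusion-coupled X-ray scattering.

Your NMR data remove that concern. A hairpin needs a turn that interrupts the helix, and yours runs continuously from residue 3 to residue 46. You observed this in the wild type, in the same buffer and within the concentration range where it is dimeric. The remaining terminal residues are too few to form a returning arm.

Go ahead and describe an extended dimer, roughly 70 Å long at 1.5 Å per residue, citing the NMR alongside the other evidence. Choose buried residues at the a and d heptad positions from the crystal interface, then check each mutant's mass and helicity as you normally would.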